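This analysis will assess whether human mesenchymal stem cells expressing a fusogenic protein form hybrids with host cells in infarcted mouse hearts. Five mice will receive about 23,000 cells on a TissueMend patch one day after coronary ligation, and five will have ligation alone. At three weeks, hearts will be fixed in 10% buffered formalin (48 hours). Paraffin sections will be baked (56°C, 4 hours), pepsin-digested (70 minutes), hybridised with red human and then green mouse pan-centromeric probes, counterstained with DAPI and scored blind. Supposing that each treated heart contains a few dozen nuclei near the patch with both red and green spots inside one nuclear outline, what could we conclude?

Human and mouse centromeric repeats differ enough that, under stringent hybridisation, unfused donor nuclei should be red and host nuclei green. The ligation-only hearts will show whether infarct autofluorescence or stray human probe produces red nuclear spots, while red-only nuclei in the graft will show that the mouse probe is selective.

Could a human nucleus lying over a mouse nucleus imitate a hybrid? Occasionally it could, so scorers will focus through each candidate. These probes give many spots per nucleus, and overlapping neighbours usually show two colour clusters at different depths, with a double or notched DAPI border. To explain the whole result, dozens of pairs in every treated heart would have to hide those signs, which is unlikely. The long pepsin digestion is reasonable after 48 hours of fixation, and overdigestion would be visible as ragged, unscorable nuclei.

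The count will not be converted into a fusion rate, because sections sample only part of the graft and fused cells with separate nuclei are missed. Nor does this comparison identify the host partner or measure how much the fusogen contributed.

With ligation-only hearts essentially negative, a few dozen single nuclei containing both signals in each treated heart will support the conclusion that the transplanted cells formed hybrids with mouse cells, and that hybrids carrying both species' chromosomes were present near the patch at three weeks.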